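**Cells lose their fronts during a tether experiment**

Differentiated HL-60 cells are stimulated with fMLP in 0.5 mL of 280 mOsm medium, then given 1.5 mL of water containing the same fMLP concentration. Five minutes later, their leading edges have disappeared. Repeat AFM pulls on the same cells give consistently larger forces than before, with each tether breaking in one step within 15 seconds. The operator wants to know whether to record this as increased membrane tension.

Most people would convert the forces and report a tension increase, and that is correct here.

Trouble arises when a rise is assumed after moderate dilution. Stimulated HL-60 cells can compensate at 140 mOsm, retaining their leading edges and their original tether force. This dish, however, received three volumes of water, giving 280 × 0.5/2.0 = 70 mOsm. That dose is expected to exceed their buffering capacity and abolish polarity. Responses are not uniform across laboratories and should be checked locally, which the paired pulls have already done.

Proceed with the usual analysis. Take each breakage step as F and calculate apparent tension from T = F²/(8π²B), assuming a bending rigidity B of 2.7 × 10⁻¹⁹ J. Subtract each cell's starting tension from its final tension, and report the differences with the osmolarity and elapsed time. An approximate doubling is reasonable at this dose. The vanished fronts are part of the expected response, and no change to the protocol is needed.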